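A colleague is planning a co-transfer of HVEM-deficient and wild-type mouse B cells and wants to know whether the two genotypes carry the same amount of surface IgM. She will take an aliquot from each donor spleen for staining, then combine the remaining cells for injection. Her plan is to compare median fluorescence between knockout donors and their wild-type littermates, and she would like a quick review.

The thing to look for in a co-transfer plan is whether the wild-type cells could have been altered by their company. After responding to antigen beside HVEM-deficient cells for three days, wild-type B cells can divide less than they normally would, enough to account for most of the division gap. Assigning such a gap to the knockout calls for parallel hosts given wild-type:wild-type mixes, with each population compared against its own counterpart.

Her aliquots, however, are taken before the cells are combined. The stained populations will never have shared a host, so competition cannot have affected either one, and the littermate cells are a sound baseline. Extra recipients would tell her nothing about this measurement.

She should stain both genotypes together with the same antibody mix, apply the same live B cell gate, and acquire them on the same settings. Each donor mouse supplies one median, and she can report the difference between genotypes with a confidence interval. The plan should go ahead as written.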